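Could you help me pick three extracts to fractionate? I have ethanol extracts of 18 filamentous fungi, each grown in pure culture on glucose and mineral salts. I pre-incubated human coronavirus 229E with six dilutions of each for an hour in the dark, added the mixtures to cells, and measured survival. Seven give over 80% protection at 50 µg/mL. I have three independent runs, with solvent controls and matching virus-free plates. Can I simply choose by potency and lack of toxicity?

Yes, that is the right approach for these samples.

It can mislead with alcoholic extracts of green tissue. These usually contain pheophorbide A, a chlorophyll breakdown product so potent against enveloped viruses that traces can explain all the protection, even after dark incubation. With leaves, you would quantify it, predict its effect from the pure compound's curve in the same assay, and favor extracts that beat the prediction. Findings on the pigment vary between labs, so check its potency yourself if you later screen green material.

Your fungi make no chlorophyll, and glucose and salts supply none. There is no pheophorbide contribution to subtract, so proceed as usual.

1. Confirm that infected and uninfected controls are well separated on each plate, and that the solvent alone has no effect.
2. Calculate protection as (sample signal − infected control) / (uninfected control − infected control). Estimate noise from the scatter of the controls.
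3. Exclude doses that harm cells on the virus-free plates. Look for raised signals there too, since stimulated metabolism can inflate apparent protection.
4. Fit a dose-response curve for each extract in each run, and estimate the EC50, the dose giving half protection. If even your lowest dose protects fully, extend the dilutions.
5. Estimate the CC50, the dose that halves virus-free viability, and calculate selectivity as CC50 / EC50. Report a lower bound if viability never falls that far.
6. Among extracts exceeding 80% protection at non-toxic doses, take the three with the lowest reproducible EC50 values. Let selectivity decide close calls.
7. Partition those three between ethyl acetate and water, retest, and fractionate the active phases. Use LC-MS to find features enriched in active fractions over their inactive neighbors, then test pure candidates.

You can make the selection from the data you already have, provided your dilutions bracket half protection.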